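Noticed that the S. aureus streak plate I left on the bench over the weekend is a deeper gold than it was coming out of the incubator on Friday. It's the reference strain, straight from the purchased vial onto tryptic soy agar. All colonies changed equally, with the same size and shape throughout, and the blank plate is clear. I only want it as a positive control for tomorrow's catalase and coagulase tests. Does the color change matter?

No, the color change is normal, and the plate is fine as your positive control. The gold is staphyloxanthin, a carotenoid pigment that builds up as S. aureus colonies age, and it often deepens at room temperature. Uniform colonies and a clear blank give you no reason to suspect contamination.

The only thing worth considering is age, because both tests are best done on an 18 to 24 hour culture and older colonies can react more weakly. Streak one colony onto fresh tryptic soy agar today and incubate it at 35 to 37°C overnight. If you can't, the existing plate will very likely still work, and a clear positive is valid unless your procedure specifies a fresh culture.

For catalase, put a little growth on a slide with a wooden stick or plastic loop, add a drop of 3% hydrogen peroxide, and look for immediate bubbling. For tube coagulase, emulsify a few colonies in 0.5 mL of rabbit plasma, incubate at 35 to 37°C, and check hourly for four hours by tilting gently. If there is no clot, leave it at room temperature overnight and read it again. Don't skip the early readings, since some strains dissolve their own clot later.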